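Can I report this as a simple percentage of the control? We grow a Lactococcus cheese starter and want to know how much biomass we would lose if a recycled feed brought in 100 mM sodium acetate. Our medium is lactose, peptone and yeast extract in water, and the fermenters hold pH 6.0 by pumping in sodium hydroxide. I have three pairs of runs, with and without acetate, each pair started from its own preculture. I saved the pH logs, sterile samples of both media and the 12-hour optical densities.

Yes, a percentage of the control answers your question.

That calculation can mislead when pH is held with a concentrated buffer, such as 100 mM phosphate. The buffer may leave the control untouched while making an organic acid look much more inhibitory, and then you have to test the acid at several buffer concentrations, including zero. Your recipe has no added buffer, because the pump holds the pH. There is therefore no such addition to exaggerate the acetate effect, and you can analyze the runs you have.

1. Look through the pH logs to confirm that all six vessels stayed near the set point.

2. Make sure the optical densities were read within your instrument's linear range. Subtract the reading of the matching sterile medium, diluted in the same way, and multiply by any dilution factor.

3. If the vessels received noticeably different volumes of base, multiply each value by final volume divided by starting volume, so that dilution does not pass for lost biomass.

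4. For each pair, calculate R = corrected density with acetate / corrected density without it. The percentage lost is 100 × (1 − R).

5. Take the natural logarithms of the three ratios, and find their mean m and standard deviation s. The overall ratio is exp(m), and its 95% confidence limits are exp(m ± 4.30 × s/√3). The multiplier is the t value for two degrees of freedom.

6. Show the three individual ratios beside that interval, and state the medium, pH and sampling time.

Describe the result as the effect of adding 100 mM sodium acetate on 12-hour biomass, estimated by optical density. It includes any effect of the accompanying sodium, which is appropriate because your recycled feed will bring that in too.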